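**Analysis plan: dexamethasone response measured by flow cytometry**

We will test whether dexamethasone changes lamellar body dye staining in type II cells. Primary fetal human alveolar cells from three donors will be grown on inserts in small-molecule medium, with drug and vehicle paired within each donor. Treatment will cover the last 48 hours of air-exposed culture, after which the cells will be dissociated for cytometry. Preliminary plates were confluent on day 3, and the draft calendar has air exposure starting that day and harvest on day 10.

The draft calendar starts air exposure before most of the cells we intend to measure have appeared. Confluence marks the closure of a type I-like sheet. HTII-280+ type II cells accumulate over the following days, and submersion favors that accumulation. Lifting on day 3 would shrink the target population in both arms, whatever instrument counts it. We will therefore allow separate periods for expansion and maturation.

1. **Establish the cultures.** Inserts coated with growth factor-reduced Matrigel will receive 50,000–60,000 cells/cm². The same small-molecule medium will be used throughout and replaced every two to three days.
2. **Locate each donor's plateau.** In a preliminary run, submerged inserts will be sampled on days 3, 7, 14, and 21. We expect type II cells to approach a tenth of the total in the second week and to fall off thereafter. That expectation has a slim basis, so our own counts will govern.
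3. **Expand under liquid.** Both chambers will remain filled until the plateau, provisionally day 14. Drug and vehicle inserts from one donor will always be lifted together.
4. **Mature in air.** Seven days without apical medium will let junctions and surfactant production develop. Treatment will provisionally start on day 19, with harvest on day 21.
5. **Gate on HTII-280.** Frequency will be 100 × HTII-280+ events / live single cells, and counting beads will give yield per insert. A pro-SP-C gate could admit many immature cells of other types. Because dissociation can lose cell types unevenly, intact sister inserts will be counted by microscopy.
6. **Verify the schedule.** Untreated inserts lifted on day 3 or never lifted will be harvested at the same age, for cell counts, junction imaging, and phosphatidylcholine measurement.
7. **Estimate the drug effect.** We will report each donor's drug-to-vehicle ratio of median dye intensity within the type II gate, treating donors as the biological replicates.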